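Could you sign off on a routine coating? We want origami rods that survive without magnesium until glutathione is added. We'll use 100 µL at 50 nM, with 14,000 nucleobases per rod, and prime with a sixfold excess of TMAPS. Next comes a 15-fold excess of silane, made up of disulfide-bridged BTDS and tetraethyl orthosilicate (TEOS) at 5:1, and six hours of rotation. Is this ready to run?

Look at the step where two reagents go in together to make the same layer. That sets up a race, and a scarce but fast reagent can build a connected structure while the abundant one is still mostly in solution.

Your fast reagent is probably TEOS, whose silica glutathione cannot cleave. Six hours is too short for bulky BTDS to protect the rods by itself, so any protection you get may be permanent. On origami crystals, your very ratio can give a coat that withstands reduction. Other groups' experience is mixed, so check it on your rods.

Because TEOS can govern the coating even when outnumbered, I would leave it out and give BTDS the higher dose and longer reaction it needs. Your sample contains 70 nmol of nucleobases. Keep TMAPS at 0.42 µmol, add 8.75 µmol of undiluted BTDS, a 125-fold excess, and rotate for four days.

Then incubate aliquots for three hours with and without fresh 10 mM glutathione. Wash them and leave them in magnesium-free Tris-acetate-EDTA for at least three hours, beside bare and TEOS-coated rods. On a gel, only the bare and reduced BTDS samples should fall apart. If the unreduced BTDS rods fail too, increase the dose and time.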